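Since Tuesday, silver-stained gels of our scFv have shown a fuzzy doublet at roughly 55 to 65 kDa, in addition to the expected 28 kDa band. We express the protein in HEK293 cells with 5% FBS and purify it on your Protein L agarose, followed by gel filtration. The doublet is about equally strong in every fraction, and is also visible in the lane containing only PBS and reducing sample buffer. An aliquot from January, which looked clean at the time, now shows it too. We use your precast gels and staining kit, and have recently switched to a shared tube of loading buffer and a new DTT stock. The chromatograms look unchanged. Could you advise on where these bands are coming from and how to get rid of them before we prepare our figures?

This is almost certainly keratin from skin or dust, most likely in the shared loading buffer or new DTT. It typically gives this doublet on silver stains. Its presence in the PBS lane and the January aliquot shows that it enters during gel preparation, so your scFv should not need repurifying.

The simplest fix is to replace both reagents. To identify the source, run blanks on one gel with all four combinations of old and fresh buffer and DTT, using clean water. Include a PBS blank made with fresh reagents and leave one lane empty. Keratin is much more visible after reduction, so a clean blank without DTT would not clear the loading buffer.

If the fresh blanks still show the doublet, change your tubes, tips and water. If it crosses the empty lane too, wash the tank and make new running buffer. Should it persist, try another gel lot and send us the lot numbers and an image.

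For your figures, prepare samples from untouched aliquots, since anything already mixed with the suspect reagents will stay contaminated. Wear fresh gloves, rinse the wells, and freeze the new buffer and DTT in single-use portions. Loading around 100 to 200 ng of scFv will let you stop development early, before trace keratin appears.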